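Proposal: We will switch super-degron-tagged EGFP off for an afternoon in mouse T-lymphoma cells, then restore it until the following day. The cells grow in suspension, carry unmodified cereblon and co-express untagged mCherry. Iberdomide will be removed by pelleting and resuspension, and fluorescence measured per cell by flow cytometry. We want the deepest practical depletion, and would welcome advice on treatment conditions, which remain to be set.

Review: Losing cells in the spins is the obvious concern, but a per-cell readout doesn't depend on recovering them all.

I am more interested in the wish to maximise an effect that you must then undo. Near the top of a dose-response curve, extra compound buys very little, and its action may outlast the medium change. Retention in the cells is the probable, though unconfirmed, explanation.

Because mouse cereblon recruits substrates poorly, you may be tempted by 0.1–1 μM iberdomide. At those concentrations EGFP reappears 3 h after washout but is falling again by 6 h, and washing again at 2 h doesn't rescue it. You would give up your stable restoration period for a few more percentage points of depletion.

Please specify 10 nM for about 6 h. Even with unmodified cereblon, expect a half-life of 20–40 minutes and roughly 15% remaining. After washout, expect around 70% of baseline within 3 h, persisting to the next day. If this line is new to the method, also take 1, 3 and 30 nM through the entire procedure, beside washed vehicle and continuously treated cultures. Measure before dosing and at 0, 3, 6 and 24 h after washout. Adopt the lowest concentration that depletes adequately and shows no real decline after 3 h.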